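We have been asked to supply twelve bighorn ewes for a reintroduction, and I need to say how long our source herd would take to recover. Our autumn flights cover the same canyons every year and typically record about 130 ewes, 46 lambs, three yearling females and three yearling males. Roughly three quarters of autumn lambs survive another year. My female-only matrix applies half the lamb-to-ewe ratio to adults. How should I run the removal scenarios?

Three yearling females is far too few. Your lamb counts and survival imply about 17, which suggests that many yearlings are being recorded as ewes. The matching male count is no reassurance, because both sexes get mistaken. Your model probably understates recruitment and overstates recovery time, so repair that first.

Recalculate each flight as R = lambs / (ewes + all yearlings), a ratio these mistakes cannot alter. Your typical count gives 46/136, or about 0.34. Then generate female lambs as 0.5 × R × (adult females + 2 × yearling females). The doubling accounts for yearling males in the denominator, assuming flights encounter both sexes equally.

With lamb, yearling and adult survivals SL, SY and SA, the top row becomes [R × SL, 0.5 × R × SY, 0.5 × R × SA], using the following autumn's R. The first entry represents next year's yearlings, although they bear no lambs.

Now subtract the twelve ewes from the starting population, project across your annual R values, and record when, if ever, female numbers recover.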